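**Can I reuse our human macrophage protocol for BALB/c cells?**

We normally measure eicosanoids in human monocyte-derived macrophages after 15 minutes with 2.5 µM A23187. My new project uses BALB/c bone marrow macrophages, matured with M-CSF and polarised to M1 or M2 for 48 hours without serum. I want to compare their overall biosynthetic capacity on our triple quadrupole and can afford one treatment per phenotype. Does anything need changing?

I would change the trigger. Success with A23187 in human cells does not reliably carry over to mouse marrow macrophages, and you could mistake a poorly stimulated pathway for a missing one. You are likely to get substantially higher COX and 5-, 12- and 15-LOX output with sterile-filtered Staphylococcus aureus-conditioned medium.

Get a single ready-made batch. In six-well plates, use 15 µL per 1.5 mL of PBS containing 1 mM calcium chloride, and allow 3 hours at 37 °C. Then pipette the supernatant into 3 mL ice-cold methanol spiked with deuterated standards. Store it at −20 °C for over 2 hours before centrifuging, acidifying and running your C18 cleanup.

This advice rests on little evidence, and other groups have had varied results. Test it by giving M1 and M2 control wells 1% uninoculated broth and calculating stimulated-to-control ratios after protein normalisation. Check survival and a stimulus blank without cells too.

Also, don't count on a strong 12/15-LOX signature in your M2 wells. Alox12 and Alox15 transcripts can remain undetectable in these cultures despite IL-4.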